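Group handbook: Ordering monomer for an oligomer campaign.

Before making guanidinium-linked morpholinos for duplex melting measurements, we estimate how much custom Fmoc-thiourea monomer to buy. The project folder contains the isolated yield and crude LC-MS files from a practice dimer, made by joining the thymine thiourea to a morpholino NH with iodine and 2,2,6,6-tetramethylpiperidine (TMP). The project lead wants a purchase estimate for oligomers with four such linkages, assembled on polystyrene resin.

An estimate taken straight from that dimer would build an avoidable loss into all four couplings. TMP intercepts the carbodiimide intermediate despite its crowded nitrogen, and its adducts are the main side products.

1. Search the files for a neutral mass of thiourea + 107.16 Da, which reveals monomer lost to TMP.
2. Remake the dimer with N-ethylmorpholine, because this tertiary base gives no stable guanidine. Trimming the TMP would retain the competitor. Start with amine (1.1 equivalents) in dry dichloromethane, then add iodine (1.2), base and lastly thiourea (1.0).
3. Try 5, 10 and 20 equivalents of base, and adopt the loading where the yield plateaus. A large excess increases coupling and does not strip Fmoc.
4. Measure the stepwise yield, y, on resin, since solution yields may not transfer. Couple manually in dichloromethane, which swells polystyrene, as precipitated sulfur can clog a synthesizer.
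5. Divide the target amount by y⁴ to estimate the resin scale, allowing also for other steps and purification. Multiply by four and by the monomer equivalents per coupling to size the order.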